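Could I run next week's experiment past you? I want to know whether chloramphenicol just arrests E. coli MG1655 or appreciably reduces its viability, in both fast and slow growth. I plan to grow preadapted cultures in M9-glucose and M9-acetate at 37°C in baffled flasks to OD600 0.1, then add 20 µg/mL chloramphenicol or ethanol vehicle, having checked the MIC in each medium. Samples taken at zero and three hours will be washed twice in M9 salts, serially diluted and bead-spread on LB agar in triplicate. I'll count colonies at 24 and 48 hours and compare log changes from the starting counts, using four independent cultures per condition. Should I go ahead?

A misleading result here would most plausibly arise between sampling and colony formation, since a living cell that is lost or fails to recover looks the same as a dead one. Drug carryover is one route, but chloramphenicol binds ribosomes reversibly, and two washes followed by dilution should leave far less than an inhibitory concentration. Delayed recovery is another, and the 48-hour count allows for it. Moving acetate-grown cells onto LB is a nutritional upshift that MG1655 should tolerate well.

Cell loss during washing deserves more thought. An OD600 of 0.1 corresponds to roughly tens of millions of cells per millilitre, so pellets will be small, and the denser vehicle cultures might be recovered more efficiently. However, the key comparison is between treated cells and their own starting sample, which have similar densities and undergo identical washes. Proportional losses should largely cancel, and the remainder is unlikely to imitate appreciable killing.

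The growth rates also affect interpretation. Three hours allows roughly three doublings on glucose but only about one on acetate, so the acetate control will rise modestly. That should still be measurable, and killing is judged against starting counts in any case. Cells close to division may finish dividing after drug addition, which could conceal a little death but hardly a large decline. The conclusion will apply to three hours of exposure, which is a reasonable basis for comparison. Differences in susceptibility are covered by the MIC checks, and any effect of ethanol by the vehicle cultures. Low density and baffled flasks make oxygen or nutrient exhaustion unlikely in the treated cultures.

None of these risks appears large enough to justify altering the design, so go ahead as planned. There is good reason to be confident that it will distinguish arrest from appreciable loss of viability in each medium at this dose and duration.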